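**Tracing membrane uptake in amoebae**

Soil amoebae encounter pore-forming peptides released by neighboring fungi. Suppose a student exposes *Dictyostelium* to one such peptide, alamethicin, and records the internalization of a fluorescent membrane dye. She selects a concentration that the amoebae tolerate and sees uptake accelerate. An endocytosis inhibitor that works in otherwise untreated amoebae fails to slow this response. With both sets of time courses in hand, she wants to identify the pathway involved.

Excluding the inhibited pathway would assume that the drug leaves the peptide's toxicity unchanged. Yet two agents that are harmless separately can damage membranes together, and inhibition may then disappear. Leakage of dye and uptake during repair are plausible but unproven explanations. Evidence is limited to chlorpromazine with pneumolysin in glia, so the possibility must be tested directly in amoebae.

First, prepare a peptide dilution series reaching well below the tolerated limit. Establish it in the cells under study, since doses transfer poorly between cell types. At every concentration, run four parallel groups: vehicle, inhibitor, peptide, and peptide with inhibitor.

Second, and most importantly, measure permeabilization in all four groups during the uptake period. Divide the number of propidium iodide-positive cells by the total. Only the fourth group can reveal joint injury.

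Third, select concentrations at which the peptide measurably stimulates uptake, permeabilization remains below about 5%, and the inhibitor adds no damage. If the drug sensitizes the amoebae, reduce the peptide and compare at matched cytotoxicity. If no concentration works, choose a different drug.

Fourth, correct the fluorescence, F, for its starting value and its matching control:

R(t) = [F(t)/F(0)] with peptide ÷ [F(t)/F(0)] without peptide.

For the combined group, the denominator comes from inhibitor alone, which accounts for the drug's effect on resting uptake. Compare areas under R(t) within each experiment.

Fifth, confirm that the inhibitor is active under the assay conditions, and test unrelated perturbations with the same damage controls.

Where inhibition is lost only as injury rises, those concentrations cannot identify the pathway. Where the combination adds no injury, sensitization does not explain a negative result, and failure of several validated perturbations across doses supports independence. Any conclusion applies only to the cargo measured, since the peptide itself may enter by a different route from the dye.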